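Dear Ines,

What remains after a cut can stifle an otherwise capable molecule. People displaying receptors on yeast meet this when they keep a water-repelling segment beside the membrane. Little protein reaches the surface, probably because it aggregates, yet a shorter version displays well. The poor signal understates what the remainder can do.

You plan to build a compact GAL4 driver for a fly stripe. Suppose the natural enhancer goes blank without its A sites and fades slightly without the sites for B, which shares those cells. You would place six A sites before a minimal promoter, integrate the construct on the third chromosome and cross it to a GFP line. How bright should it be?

Your design rests on that blank mutant, which still carries B's sites, just as the receptor carries its troublesome segment. If they are what shuts it down, the activating power may lie elsewhere in the enhancer, in DNA you intend to discard. Your six sites could give no stripe at all.

A's sites may be essential because they block a repressor, and a blocked repressor's sites can look mildly helpful when mutated alone. Before giving either factor a role, mutate both sets in the natural enhancer. Compare that reporter with the wild type and singles, stained together against a common reference. If the stripe stays absent, A remains a reasonable candidate. If it returns, A might still activate a little, but build your driver from the larger enhancer.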